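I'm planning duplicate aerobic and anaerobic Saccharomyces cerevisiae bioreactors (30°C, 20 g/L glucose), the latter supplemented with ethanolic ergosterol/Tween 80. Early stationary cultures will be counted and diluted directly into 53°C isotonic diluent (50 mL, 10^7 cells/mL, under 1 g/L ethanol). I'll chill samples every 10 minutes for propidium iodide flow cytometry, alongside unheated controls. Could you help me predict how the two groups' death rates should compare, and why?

Let's start with what propidium iodide relies on. In ordinary air-grown yeast, a sound membrane excludes the dye until the cell is badly injured. Do our anaerobic cells have such a membrane? Without oxygen they can't make sterols or unsaturated fatty acids, but we're supplying ergosterol and oleate from Tween 80. Their lipids will differ somewhat, but they shouldn't be inherently leaky, and the unheated controls would show it if they were. Ethanol below 1 g/L is also far too dilute to add much membrane damage.

We also tend to assume that stationary yeast are heat-hardened, an idea that comes largely from aerated cultures. When those exhaust their glucose, they respire the ethanol they made, which pays for trehalose, Hsp104 and other chaperones, and antioxidant defences. Our anaerobic cells can't use ethanol, so they lose their energy supply just as glucose depletion calls for those defences. They get some protection as growth slows, but then have to draw on their glycogen and trehalose. The same phase label thus covers two quite different states, and this is likely to be a large effect.

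Could anything reverse it? Less active mitochondria or more saturated membranes might favour the anaerobic cells. However, we aren't excluding oxygen from the diluent, so they won't have the protection of being heated without it, and the supplied oleate limits how saturated their membranes become. Neither advantage seems likely to outweigh weaker stress defences.

We should expect the anaerobic cells to die faster, with a shorter initial shoulder and an earlier time to 50% staining, mainly because the aerobic cells can fund a fuller stationary-phase stress response. The size of the gap needs measuring. We should record each harvest relative to glucose exhaustion, and describe the rates as loss of membrane integrity, which usually lags behind loss of colony formation.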